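A bright ring around a dark centre is a familiar sight when huntingtin aggregates are stained with antibody. A second antibody can fill that centre, so protein is present. The first antibody's site is probably less available there, for reasons still unknown.

Lipids spotted on a membrane can also seem to vanish. A protein that normally binds them may fail to do so if the membrane has first been coated with blocker, possibly because the coating overlies them. Both cases warn that material can be in place yet out of reach.

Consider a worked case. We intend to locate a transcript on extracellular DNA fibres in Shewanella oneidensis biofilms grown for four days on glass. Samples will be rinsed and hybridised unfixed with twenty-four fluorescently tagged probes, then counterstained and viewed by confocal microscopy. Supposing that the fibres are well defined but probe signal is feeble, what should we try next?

The target belongs to a larger assembly, and assemblies can conceal their components from a binding reagent. Fibre DNA could cover the RNA much as blocker may cover lipid, leading us to dismiss a transcript that is there. Trying another site helps with huntingtin, but we already probe twenty-four.

In Pseudomonas aeruginosa biofilms, DNA does shield matrix mRNA, and limited digestion with 0.05–0.1 mg/mL DNase I uncovers it while the fibres stay visible. Neither the effect nor the dose can be assumed for Shewanella. We should therefore test 0, 0.02, 0.05 and 0.1 mg/mL RNase-free enzyme for 30 minutes at 37°C before hybridising. A gain in signal, absent from similarly treated scrambled controls, would support masking. We would then use the gentlest digestion that labels fibres clearly and preserves their continuity.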